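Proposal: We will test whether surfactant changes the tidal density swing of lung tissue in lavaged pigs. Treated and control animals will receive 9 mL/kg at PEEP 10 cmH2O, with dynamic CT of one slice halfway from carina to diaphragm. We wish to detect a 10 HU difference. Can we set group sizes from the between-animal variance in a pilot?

Review: Not yet, because your measurement has no fixed hold on what it samples. If different material comes into view, its values enter the trend, and replication won't remove them. Plankton surveys from ships can record cooling in a warming ocean, probably because routes wander into colder water.

Your equivalent is lung moving caudally through the slice. Surfactant could alter that movement, or the density of what arrives, so unequal biases could create or erase your 10 HU.

In pigs, density near this level can climb about 3 HU/mm towards the hila. Inspiration thus imports denser tissue and hides perhaps 5–15 HU of the fall. Each swing would be conservative, but their difference need not be.

Findings elsewhere are mixed, so use the pilot to check both groups. Measure the cranial gradient from three simultaneous adjacent slices during ventilation, and caudal displacement from registered volume scans. Subtract their product from each inspiration-minus-expiration change. Test this unvalidated correction against tracked tissue in those scans, then size the groups from the corrected variance.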